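When a test needs something beyond the activity you care about, it misses every real case that lacks that something.

Take a protein made in endotoxin-free bacteria. You check it on cells that detect endotoxin, and it passes. Yet it activates human immune cells, probably through stray bacterial lipoproteins. You wanted to know about any stimulant, and your test insisted on one receptor.

Or take a cochlear-implant user. You ask whether the brain encodes a flutter in the pulses, and look for an EEG response when the flutter starts. With shallow flutter you usually find none, although another measure shows the brain keeping time. The reason is unknown, but again one missing response hides real activity.

Now consider a plan.

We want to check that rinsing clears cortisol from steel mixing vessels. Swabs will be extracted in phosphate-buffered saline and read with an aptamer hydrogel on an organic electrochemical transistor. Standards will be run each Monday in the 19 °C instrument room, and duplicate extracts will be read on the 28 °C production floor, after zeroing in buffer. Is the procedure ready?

What does this test insist on? Cortisol has no charge, so besides binding it probably has to change the aptamer's shape. That change is our single receptor, our onset response. If it fails on the production floor, a dirty vessel passes as clean.

Now for something that neither analogy could tell you. In these devices, temperature can wipe out the signal while the aptamer goes on binding, and can even turn a fall into a rise. Zeroing repairs neither, so we aren't ready.

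Run cortisol series from 18 to 37 °C, including 28 °C, with triplicates, a nonbinding strand and about 15 minutes per addition. Note the direction at each temperature. Choose a temperature well clear of any silent range, hold the sensor there, and read both standards and extracts at that setting.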